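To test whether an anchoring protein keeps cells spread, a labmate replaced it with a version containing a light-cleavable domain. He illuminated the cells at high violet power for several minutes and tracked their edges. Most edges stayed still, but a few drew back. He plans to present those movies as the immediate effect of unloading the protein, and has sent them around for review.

Scattered retractions like these can arise when prolonged violet light injures cells, whether or not any protein disconnects. Meanwhile, PhoCl-type inserts may fail to release promptly despite being under tension. Neither the moving edges nor the still ones settle his question, and he should give a noncleavable construct the same exposure.

A better design needs only a few mW/cm². He should divide the protein where insertions are tolerated and coexpress N-terminal fragment–mCherry–AsLOV2 with Zdk2–YPet–C-terminal fragment in null cells. Unlit, this noncovalent joint bears 11 to 16 pN for roughly one to three minutes. The V416L variant gives the most dependable disruption because it is slow to rejoin.

Once he has shown that function needs both chains, he can deliver repeated 458 nm pulses from about 3 mW/cm², tracking separation and area at 514 and 561 nm with the 488 nm line off. A light-insensitive AsLOV2 control should remain unchanged. These checks matter because the approach is established only for talin and desmoplakin. A mild response calls for retesting under applied stress.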